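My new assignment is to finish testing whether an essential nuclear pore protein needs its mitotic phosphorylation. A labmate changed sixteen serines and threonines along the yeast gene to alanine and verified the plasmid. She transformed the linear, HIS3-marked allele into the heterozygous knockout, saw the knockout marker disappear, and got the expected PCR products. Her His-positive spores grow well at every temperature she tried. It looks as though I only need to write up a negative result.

First I must sequence the gene end to end from those haploids, covering several independent transformants. Her checks show what went in and where HIS3 landed, but the remaining wild-type chromosome could have served as a template to undo some alanines. Good growth might therefore belong to an incomplete allele. I will claim nothing for any site that reverted. Should reversion keep happening, I will supply all sixteen changes on a centromeric plasmid with the native promoter, recover knockout haploids carrying it, resequence, and measure growth against a matching wild-type plasmid strain.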